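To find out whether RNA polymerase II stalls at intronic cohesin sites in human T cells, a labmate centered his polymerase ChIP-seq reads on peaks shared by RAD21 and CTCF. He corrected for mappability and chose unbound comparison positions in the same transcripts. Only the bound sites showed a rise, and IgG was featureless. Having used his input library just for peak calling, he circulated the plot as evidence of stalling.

None of those safeguards excludes uneven chromatin recovery, which can lift input itself two- to threefold at such sites. He should plot matched input at bound and unbound positions, calculate R = (bound ChIP/bound input)/(unbound ChIP/unbound input) per bin, and compare those counts with Fisher's exact test. A value near one means no detectable enrichment beyond input. A larger value could reflect an input dip or the spurious enrichment seen at active promoters and highly transcribed genes. He should therefore inspect the input curve, then seek independent confirmation from a coincident sense-strand peak in nascent transcription.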